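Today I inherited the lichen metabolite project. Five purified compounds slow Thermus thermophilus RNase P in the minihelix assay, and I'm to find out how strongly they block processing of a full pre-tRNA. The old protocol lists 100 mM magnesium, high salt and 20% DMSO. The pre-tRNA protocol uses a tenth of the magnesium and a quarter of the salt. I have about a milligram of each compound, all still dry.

Copying the 20% DMSO recipe is the natural move, but it would probably suppress cleavage and waste my material. RNase P can bear 30% on a minihelix in high salt while managing only about 2% in conditions like my new ones. I don't know this species' limit, so I'll first compare initial pre-tRNA cleavage rates at 0, 0.5, 1, 2, 5, 10 and 20%. If my top dose needs enough DMSO to lower the rate, even from concentrated stocks, I'll try PEG 200 at 10% final, after checking solubility and titrating it likewise.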